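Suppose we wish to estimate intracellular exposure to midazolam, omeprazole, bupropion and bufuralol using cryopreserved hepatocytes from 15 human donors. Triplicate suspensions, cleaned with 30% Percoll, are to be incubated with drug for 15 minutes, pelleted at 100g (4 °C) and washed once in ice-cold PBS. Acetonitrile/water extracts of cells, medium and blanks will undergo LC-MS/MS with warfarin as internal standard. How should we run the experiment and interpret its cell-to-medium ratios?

There is only one sampling time, and hepatocytes metabolise all four drugs, so could the ratios still be moving at 15 minutes? That would require exchange across the membrane to be slow relative to the incubation. These are small, fairly lipophilic, highly permeable drugs that enter mainly by diffusion, and in a mixed suspension they should distribute within roughly a few minutes. Metabolism will consume some parent drug, but rapid exchange makes cell and medium concentrations fall together. Because we measure both at the same time, depletion largely cancels from the ratio. Fifteen minutes is a reasonable choice.

After Percoll cleanup, count viable cells and resuspend at about one million per mL in protein-free buffer. Warm to 37 °C, add each drug separately at around 1 µM, and shake gently. At 15 minutes, pellet at 4 °C and keep the supernatant. Perform the cold wash quickly and consistently, then immediately extract with acetonitrile/water containing warfarin. Quantify parent drug against standards in the matching matrices, using cell-free blanks to correct for drug carried through on the tubes.

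Divide the amount in the pellet by the total cell volume, estimated from cell diameter or taken as roughly 3–4 µL per million cells. Then divide by the measured final medium concentration. For example, 40 pmol in 4 µL of cells is 10 µM, which against 0.5 µM in the medium gives a ratio of 20. Average the triplicates for each donor, then report each drug's geometric mean and spread across the 15 donors.

Read these ratios as estimates of near-steady-state total accumulation in washed cells. Values well above one can arise from membrane and protein binding, plus lysosomal trapping of bases such as bufuralol, without active uptake. To obtain unbound intracellular exposure, multiply the cell concentration by a separately measured unbound fraction.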